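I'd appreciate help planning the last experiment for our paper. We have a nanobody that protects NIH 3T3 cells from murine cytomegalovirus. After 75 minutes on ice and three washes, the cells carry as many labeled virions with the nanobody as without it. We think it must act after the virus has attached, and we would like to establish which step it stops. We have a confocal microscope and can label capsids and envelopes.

Binding on ice may register only loose tethering, so your nanobody could still halve what cells retain when warm. Add pretreated virus directly at 37°C for 20 minutes, change to medium with the same treatment, and fix 100 minutes later. Against an inactive nanobody, compare total particles per cell, surface plus internal, and separately the fraction of capsids without envelope. Claim a purely post-attachment block only if totals hold while that fraction falls. Lower totals suggest impaired stable attachment, though support for this is limited and an early time course should check for degradation.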